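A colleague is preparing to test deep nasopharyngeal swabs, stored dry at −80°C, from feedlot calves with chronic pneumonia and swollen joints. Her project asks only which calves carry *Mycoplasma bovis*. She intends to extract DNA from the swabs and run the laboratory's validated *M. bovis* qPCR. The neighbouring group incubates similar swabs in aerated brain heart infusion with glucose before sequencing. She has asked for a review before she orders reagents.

Most people would reach first for a dedicated *M. bovis* assay, as she has, and here that is the right choice.

The neighbouring group's broth is useful for other targets. *Histophilus somni*, for example, enriches in it from at least a portion of culture-positive frozen calf swabs, despite being demanding in pure culture. Its DNA peaks around 14 h, after total 16S has levelled off at 10 h. If she wanted to sequence that organism, dismissing the broth or stopping at the plateau would cost her depth.

Her only target is *M. bovis*, however, which remains scarce in that broth at both 10 and 14 h. The longer incubation even loses some detections. The benefit for one fastidious organism therefore gives her no reason to change a plan aimed at this one.

She should extract directly, include an extraction blank, a positive control and an inhibition control, and call results at the assay's validated threshold. The plan is approved as written, and she can order the qPCR reagents.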